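A strip of lead acetate paper hangs above a culture of *Campylobacter fetus*, ready to turn black if the bacteria release hydrogen sulfide. Convention says to look after three days. But some isolates blacken it only by the fifth, and the punctual microbiologist assigns them to the variety that makes none.

Or take the test for micronuclei, the stray packets of DNA that betray chromosome damage. Human cells given oestradiol for the usual day can show no increase, whereas two days bring one out, possibly because the hormone delays the divisions that form them. The biology is quite different, but both observers leave before the event.

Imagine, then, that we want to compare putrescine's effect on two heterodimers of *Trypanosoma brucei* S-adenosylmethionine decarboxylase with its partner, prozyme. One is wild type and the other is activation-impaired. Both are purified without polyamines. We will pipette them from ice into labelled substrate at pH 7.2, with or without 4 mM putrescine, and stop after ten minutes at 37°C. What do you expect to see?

Ask how long these proteins are allowed to answer, because a response still under way will be counted as a small one. They get ten minutes. The mutant is our late-blackening isolate, and its brief contact with putrescine is our single day of oestradiol. Analogy can't tell us that this enzyme really is slow, but reports suggest so, even with millimolar activator. Expect, then, that a mutant capable of 20- to 40-fold stimulation may show less. Wild type won't warn you, since it gains only about 1.2-fold anyway.

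In those other tests you prolong the test itself. Here, that would consume substrate and blur a changing rate, so we wait beforehand. Give each protein two hours at 37°C in capped tubes, one with 4 mM putrescine and one with buffer. The unstimulated rate reportedly stays the same. Only then add prewarmed substrate, without letting the putrescine concentration fall, and measure over the linear range.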